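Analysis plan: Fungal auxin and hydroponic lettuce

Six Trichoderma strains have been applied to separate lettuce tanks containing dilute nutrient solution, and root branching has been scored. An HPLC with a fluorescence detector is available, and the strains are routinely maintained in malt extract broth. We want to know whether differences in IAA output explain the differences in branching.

The usual approach correlates branching with IAA in broth, but strong producers in broth may release none detectable in dilute solution while still stimulating roots. We will therefore culture every strain in both tank solution and broth, each with and without 10 mM tryptophan, and check growth. Since metabolites can co-elute, a peak at IAA's retention time must also rise with tryptophan and come from an extract that activates DR5::GUS. Mass spectrometry will confirm identity. Broth-only positives will leave production in the tanks unsupported, though induction by roots remains possible.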